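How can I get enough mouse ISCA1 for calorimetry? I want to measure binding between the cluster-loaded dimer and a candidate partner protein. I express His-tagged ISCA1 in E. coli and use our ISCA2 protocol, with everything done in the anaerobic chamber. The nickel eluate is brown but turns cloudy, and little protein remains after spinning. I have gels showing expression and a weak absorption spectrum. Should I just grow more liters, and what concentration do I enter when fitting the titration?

Try purifying on the open bench before scaling up. The chamber suits ISCA2, but His-tagged mouse ISCA1 can precipitate there, whereas in air it can remain soluble with an almost full load of transferable [2Fe–2S]. Labs have had mixed results, and the precipitation is a qualitative finding for one construct, so run half your pellet each way with the same buffers.

Induce overnight at 20 °C, allowing for severalfold less protein than ISCA2 gives. Working cold, sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Centrifuge for 90 minutes at 144,000 × g. Give the supernatant 45 minutes with DNase I and 10 mM MgCl₂, then spin again. Load Ni-NTA equilibrated in the same buffer minus DTT and PMSF, and elute with 200 mM imidazole.

Now overlay the spectra, looking for bands near 320 and 420 nm. Brown color is not enough, since oxygen can convert a cluster or move it to other cysteines, and you would then measure binding by an altered protein.

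- If the shapes disagree, stay anaerobic by default and work on the buffer.
- If they agree, assay iron and sulfide per monomer and call the lower figure occupancy. Pick the route with the higher value of soluble monomer moles × occupancy / 2.
- If the chamber leaves nothing usable, get separate evidence of cluster type. Whole-cell Mössbauer spectra of induced versus uninduced ⁵⁷Fe cultures show what was present in E. coli.

Before committing the batch, check cluster retention through a freeze–thaw and Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT. Expect mainly dimer.

For fitting, loaded dimer concentration is monomer concentration × occupancy / 2, although unloaded protein might also bind. Choose the titration atmosphere separately, and keep it anaerobic if the partner could accept the cluster.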